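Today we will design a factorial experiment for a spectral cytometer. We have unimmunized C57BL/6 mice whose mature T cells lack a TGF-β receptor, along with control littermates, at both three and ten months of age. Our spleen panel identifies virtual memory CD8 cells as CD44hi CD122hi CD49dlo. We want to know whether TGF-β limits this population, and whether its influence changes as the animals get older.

You might expect the littermates to take care of any impurity in that gate. But the gate holds two populations, and both of our factors change their balance. Alongside Ly49− virtual memory cells sit Ly49+ regulatory cells. TGF-β restrains the first and supports the second, so deleting its receptor can move them in opposite directions while their sum barely changes.

Age acts unevenly as well. The regulatory cells reach their maximum in middle age, while virtual memory cells go on accumulating. And although both need Eomes, only virtual memory cells evidently need T-bet. Spectral unmixing cannot recover a marker you never stained.

So, first, assign a fluorochrome to clone 14B11, which recognizes Ly49C/F/I/H. Include Ly49A and Ly49G2 if you want stricter exclusion. Second, work down from live single lymphocytes to CD3+ CD8β+, to CD44hi, and to CD122hi CD49dlo. Third, and above all, cut that gate in two by Ly49. Your naive CD8 cells show you negative staining, and your NK cells show you positive.

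Fourth, count both parts in all four groups. Call each animal's positive fraction f, and multiply its conventional frequency by one minus f to obtain its virtual memory frequency. Convert to cells per spleen too, then test age, genotype and their interaction for each population. Inspect CD122 brightness, because a shift could carry cells out of your gate.

Fifth, stain a fixed aliquot for Helios, which should be concentrated among the Ly49+ cells. Foxp3 will not identify them. Some Ly49+ cells lack Helios, so call that fraction enriched for regulatory cells.

This picture comes from B6 spleens with deletion in mature T cells, and other laboratories' results are mixed. Check it in your own mice by placing the pooled and split analyses side by side, and validate afresh for germline knockouts or other strains.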